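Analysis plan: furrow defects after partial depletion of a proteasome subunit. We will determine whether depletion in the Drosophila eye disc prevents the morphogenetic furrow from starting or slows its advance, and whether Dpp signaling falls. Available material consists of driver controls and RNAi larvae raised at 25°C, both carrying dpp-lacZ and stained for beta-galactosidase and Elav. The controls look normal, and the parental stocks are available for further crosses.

The primary analysis will use reporter-free discs, because dpp-lacZ can leave controls normal yet make a knockdown's slow furrow fail altogether. We will raise driver-only and knockdown siblings, each with and without dpp-lacZ, at 25°C. We will score furrow presence, eye field area, and the Elav-positive fraction of that area. In reporter-free discs, posterior medial photoreceptors will establish initiation, and phospho-Mad will measure Dpp activity. We will interpret lacZ only if the knockdown has room to worsen and is equally severe with and without it. Any difference will identify the reporter chromosome as a modifier.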